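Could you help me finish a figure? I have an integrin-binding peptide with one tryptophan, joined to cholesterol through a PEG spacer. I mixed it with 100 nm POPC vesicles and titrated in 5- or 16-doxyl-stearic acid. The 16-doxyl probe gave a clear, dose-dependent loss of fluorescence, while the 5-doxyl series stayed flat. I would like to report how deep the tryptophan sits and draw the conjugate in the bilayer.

The 16-doxyl group is mobile and can bend back, or snorkel, to the interface, so it can quench a tryptophan that never enters the core. A buried residue usually responds to both probes. Your pattern therefore gives no depth, and using the probe's nominal position could put the residue 1–2 nm too deep. Locate it this way instead.

First, titrate acrylamide into the conjugate with and without vesicles, exciting at 290 nm. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial should cut the quenching constant Ksv sharply, whereas keeping roughly 60% or more fits surface exposure. Run the untagged peptide too, since Ksv can fall by about a third without binding.

Second, compare emission spectra with and without vesicles. Bluer, brighter emission suggests burial. A peak near 350 nm, little intensity change, or a red shift favors exposure. Your conjugate may aggregate in buffer, so anchoring could actually uncover the residue.

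Third, confirm binding, because free peptide also looks exposed. Titrate peptide into vesicles labeled with di-8-ANEPPS and record the 455/525 nm excitation ratio R at 670 nm emission. Fit R/R₀ = 1 + A[P]/(Kd + [P]), where R₀ is the peptide-free ratio, [P] is peptide concentration, A is the limiting fractional change, and Kd is the apparent dissociation constant.

If the peptide binds and stays accessible, draw cholesterol in the bilayer and tryptophan at or just above the headgroups. Draw it buried only if strong protection and the spectra agree. Until then, caption surface placement as a working model, with depth not determined.

The evidence for this reading is narrow. Snorkeling is inferred and does not fully explain your flat 5-doxyl series, so check that this probe entered the vesicles.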